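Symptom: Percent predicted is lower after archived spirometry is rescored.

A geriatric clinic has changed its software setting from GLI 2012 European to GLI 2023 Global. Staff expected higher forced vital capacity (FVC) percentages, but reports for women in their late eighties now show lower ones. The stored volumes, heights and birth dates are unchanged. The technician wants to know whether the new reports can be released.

Europeans dominate the oldest data behind GLI 2023, because one weight per group and sex cannot balance every age. The refitted curve apparently follows this changing mix and can exceed every 2012 prediction. For FVC at average height, that happens beyond roughly 78 in women and 91 in men, so lower percentages are expected and reinstalling the software will not help.

Calculate both predictions independently for several patients. If the new percentage equals the old percentage × old prediction / new prediction, release the reports with a note explaining the reference change.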